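"No complex, so no interaction" is a tempting reading of a gel filtration run. For proteins that attract through opposite charges, it can be false. Even modest salt weakens their grip, and the column then dilutes them and draws them apart.

Counting fluorescent cells in rice leaves invites a related mistake. After brief fixation and days in a solution that makes the tissue transparent, some reporters fade, possibly because the fixative entered poorly. The anatomy remains, but positive cells are missed.

The mechanisms need not be alike for the pattern to hold: processing erases a fragile feature, and the observer concludes that it was never there.

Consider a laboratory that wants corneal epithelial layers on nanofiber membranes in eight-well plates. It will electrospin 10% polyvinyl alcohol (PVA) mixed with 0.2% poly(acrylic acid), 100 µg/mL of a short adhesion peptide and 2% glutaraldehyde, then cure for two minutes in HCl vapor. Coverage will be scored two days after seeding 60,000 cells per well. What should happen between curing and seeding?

Any route will involve soaking, and hence a chance for the least secure ingredient to escape. The peptide resembles the weakly bound partner, and the wash resembles the column. The cured fibers, like the leaf's anatomy, give false reassurance by surviving. If water or medium comes first, the peptide seeps out and cells clump or detach as on plain PVA, so a sound formulation is rejected.

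The comparisons suggest protecting the peptide beforehand, but cannot say how. In this formulation, strong alkali does so without separate coupling. Its mechanism is unknown, as is retention over weeks.

Keep the cured membranes dry under vacuum, then immerse them directly in 1 M NaOH, handled as a corrosive, for 12 hours at room temperature. Wash with medium until the pH remains that of fresh medium. Mount them, expose them to ultraviolet light for 12 hours, and soak them in medium for six hours at 37 °C before seeding.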